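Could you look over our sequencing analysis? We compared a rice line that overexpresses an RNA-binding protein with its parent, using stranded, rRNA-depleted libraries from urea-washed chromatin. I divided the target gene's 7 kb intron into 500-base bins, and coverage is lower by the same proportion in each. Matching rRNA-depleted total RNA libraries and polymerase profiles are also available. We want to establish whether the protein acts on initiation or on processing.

Your chromatin bins cannot decide this alone. Reads may also come from retained lariats. When these decay slowly from the 5' end, they offset the nascent slope, and faster processing lowers coverage evenly. Typical long mammalian introns are unlikely to behave this way, but rice needs checking.

First, bin the total RNA identically and correct for mappability and coverage bias. Examine the parent. Falling coverage means that lariat degradation is faster than elongation, so an overexpressor/parent ratio climbing toward the 3' end suggests slower splicing. With rising parental coverage, it suggests faster splicing.

Next, fit both sets of ratios using S(x) = F[(L − x)/v + 1/ks + fx/kd], where x is bin position and L is intron length. Constrain elongation speed v with your polymerase data, and try several degradation speeds kd. Estimate the changes in initiation F and processing ks. The lariat fraction f is 1 in total RNA and one shared unknown in chromatin.

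Finally, because retention has only indirect support, predict chromatin from the total RNA fit with f = 0. Suspect retention if the predicted decline is absent.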